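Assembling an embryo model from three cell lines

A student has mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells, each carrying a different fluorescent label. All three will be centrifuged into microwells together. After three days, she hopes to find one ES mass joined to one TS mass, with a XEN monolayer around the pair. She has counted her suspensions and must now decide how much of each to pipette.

Keep XEN scarce at the start: seed four or five per microwell, with five or six ES and twelve to sixteen TS. Supplying enough XEN to coat the structure immediately seems sensible, but XEN adheres to ES more strongly than TS does. Around ten XEN cells can therefore envelop the ES mass and exclude TS. Five leave exposed surface for TS to claim, and extend over both masses afterwards. Identical adhesion preferences thus yield different arrangements, which are largely fixed within 24 hours as mobility declines.

Confirm the ranking by pairing cells for an hour; wider contact angles suggest stronger adhesion. Then vary XEN alone and image all three lineages on days 1 and 3. An early partial cap on ES is expected, while an early closed shell signals excess. Adopt a dose that gives direct ES–TS contact and eventual coverage of both.

These numbers rest on limited evidence, and laboratories report differing outcomes. Verify them with your own cells, and again whenever ES number or cell size changes.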